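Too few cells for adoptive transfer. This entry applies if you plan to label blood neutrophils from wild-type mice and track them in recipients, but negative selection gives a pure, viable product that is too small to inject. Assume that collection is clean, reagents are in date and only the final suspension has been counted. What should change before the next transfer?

Pooling more donors leaves the shortage unexplained and may cost unnecessary animals. In FCGR2A-TGN mice, removing platelets before bleeding can improve yield two- to threefold. That estimate is weakly supported, and the gain could reflect either rescue of platelet-bound neutrophils or higher circulating counts. Wild-type mice lack the human receptor those animals carry and may respond differently.

Begin with an untreated preparation. Obtain absolute Ly6G-positive counts for input and output, along with the percentage positive for CD41. Low recovery from blood containing few double-positive events should send you back to the kit and your technique.

Frequent aggregates with a persistent shortage justify a depletion pilot. A provisional regimen is anti-GPIbα at about 2 µg/g intravenously, with collection several hours to a day later. Give comparison donors an isotype antibody, verify by CD41 that platelets fall by more than 90%, and allow for bleeding risk and more variable yields. Switch to depleted donors only if they provide more cells per mL with the same activation state and trafficking in recipients.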